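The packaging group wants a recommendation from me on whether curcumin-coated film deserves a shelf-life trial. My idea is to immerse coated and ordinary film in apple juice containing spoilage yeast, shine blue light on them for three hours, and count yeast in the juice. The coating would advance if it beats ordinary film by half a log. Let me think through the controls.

A mismatched background could decide this verdict. Uncoated rough acrylic costs an E. coli suspension about 0.3 log in darkness, presumably through sticking, and a ZnF16Pc coating nearly abolishes that loss. Anything comparable with yeast could make me reject good film, although my bias might run the opposite way. So I'll test both films, illuminated and shielded, in triplicate. Should the shielded losses differ, I'll note ordinary film's separately and calculate coated illuminated minus coated shielded log reduction, deducting whatever illumination adds with ordinary film. That figure is what I'll hold against the half-log threshold.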